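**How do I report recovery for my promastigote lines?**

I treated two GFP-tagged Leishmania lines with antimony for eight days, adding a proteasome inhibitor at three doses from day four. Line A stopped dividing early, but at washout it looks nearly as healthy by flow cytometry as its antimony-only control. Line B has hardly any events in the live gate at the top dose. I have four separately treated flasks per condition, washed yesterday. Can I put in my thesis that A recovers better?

**Best answer**

You cannot say that yet, and B might turn out to recover more often. Your live gate detects intact membranes and retained GFP. Quiescent cells can have both and still be unable to divide, so A's apparent survivors may need more than time. Meanwhile, a handful of competent B cells could refill a flask.

Keep every flask in drug-free medium and look weekly for motile, multiplying promastigotes. Choose a deadline now, such as three weeks. For each line and dose, divide the number regrown by the number followed and give a binomial interval. That is your recovery estimate. With four flasks it will be rough, so add independent cultures if the comparison matters.

Check that the antimony-only controls regrow and that positives survive passage. Hold negatives for several more weeks, and report no regrowth by a stated day rather than sterility. Present the flow data separately as absolute counts, since ratios to controls hide baseline survival.

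Staining and recovery do not disagree for every drug, so repeat this for each new regimen, and do not extend your rates to intracellular amastigotes.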